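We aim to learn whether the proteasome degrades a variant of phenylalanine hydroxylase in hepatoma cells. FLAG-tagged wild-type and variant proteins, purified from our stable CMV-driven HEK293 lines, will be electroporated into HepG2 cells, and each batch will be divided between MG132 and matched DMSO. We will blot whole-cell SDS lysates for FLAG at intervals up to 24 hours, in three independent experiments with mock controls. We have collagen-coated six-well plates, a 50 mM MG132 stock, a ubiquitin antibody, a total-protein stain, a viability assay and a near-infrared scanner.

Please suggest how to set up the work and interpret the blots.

Delivering purified protein makes this a clean chase. MG132 can alter CMV-driven expression, but the promoter stays behind in the HEK293 cells, so that concern does not apply and cycloheximide is unnecessary. Splitting each electroporated batch equalizes delivery, and whole-cell SDS lysis should recover most protein that merely becomes insoluble.

My main concern is that the two arms will differ in growth as well as proteolysis. Over 24 hours, DMSO-treated HepG2 cells may increase substantially in number, while MG132-treated cells arrest and some die. The delivered protein is a fixed pool. If you load equal protein or divide by the total-protein stain, growth alone will make FLAG fall in DMSO and appear rescued by MG132. A 1.5-fold increase in cell mass would mimic a loss of one third. The size of this effect is uncertain after electroporation, but it could rival the real signal.

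Protein stuck outside cells or trapped in endosomes could blunt a response, though it is unlikely to create a variant-specific rescue. Purification may also select the better-folded variant molecules, so a negative result would not exclude degradation of newly made enzyme.

I would wash the electroporated cells, seed equal numbers on collagen, and allow attachment before taking time zero and adding 10 µM MG132 or 0.02% DMSO. Sample at 0, 2, 4, 8 and 24 hours. Collect each entire well, including pelleted floating cells, into a fixed lysis volume and load equal volumes, so that you measure FLAG remaining per well. The stain then reports growth and transfer quality without serving as the denominator, while the ubiquitin blot confirms inhibition. Interpret only times at which viability remains comparable. If the variant disappears faster than wild type and MG132 slows that loss in all three experiments, proteasomal degradation is well supported. Rescue that appears only after normalizing to total protein points to dilution by growth.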